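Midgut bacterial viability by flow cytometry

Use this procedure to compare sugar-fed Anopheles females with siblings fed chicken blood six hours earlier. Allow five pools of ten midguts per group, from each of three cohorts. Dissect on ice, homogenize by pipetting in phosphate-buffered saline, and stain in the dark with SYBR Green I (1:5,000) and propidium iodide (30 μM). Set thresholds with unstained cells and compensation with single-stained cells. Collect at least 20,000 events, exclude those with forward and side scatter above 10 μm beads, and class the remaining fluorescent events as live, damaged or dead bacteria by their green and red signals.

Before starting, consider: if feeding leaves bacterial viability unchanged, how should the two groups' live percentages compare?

At first sight, the live percentages should match. A percentage does not depend on how many bacteria a gut contains, and both groups are stained and gated alike. This assumes, however, that nearly all the small fluorescent events are bacteria.

Could host material pass the same gates? Gut fragments occur in both groups, and weak autofluorescence is largely handled by the unstained control. The blood meal is a much greater difficulty, because chicken red cells are nucleated. A meal of roughly 2 μl brings in several million nuclei, and at six hours digestion is far from complete. Bacterial loads vary widely, but at this stage are commonly orders of magnitude lower.

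Digestion and pipetting release these nuclei, which are only a few micrometres across, along with smaller chromatin fragments. Both fall below a cut-off set with 10 μm beads. They bind SYBR Green and, lacking an intact plasma membrane, also take up propidium iodide, so they will be classed as dead or damaged bacteria. Unstained thresholds and compensation cannot remove them, since their signal is real DNA staining. As a rough illustration, 100,000 bacteria that are 80% live, mixed with a million nuclei, would read as about 7% live. Only the blood-fed group carries this burden, so more pools and cohorts would simply reproduce the error.

Before comparing groups, set a much tighter scatter and fluorescence gate using cultured bacteria. Check it against chicken blood processed alone and blood-fed guts from antibiotic-treated females, then confirm that known live and dead mixtures spiked into that homogenate read correctly. Intact nuclei should be separable by their far brighter DNA signal, although fragments may still overlap.

As written, the procedure will give a markedly lower live percentage in blood-fed mosquitoes even when bacterial viability is unchanged.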